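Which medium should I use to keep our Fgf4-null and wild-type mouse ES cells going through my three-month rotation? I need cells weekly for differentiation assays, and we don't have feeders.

I'd keep both lines in serum/LIF on 0.1% gelatin. Fgf4-null cells self-renew well in it without feeders or added FGF4, and you avoid months of MEK inhibition, which can erode imprints and destabilise the karyotype.

Use GMEM with 10% ES-tested FBS, 2 mM glutamine, 1 mM pyruvate, non-essential amino acids, 0.1 mM 2-mercaptoethanol and 1,000 U/ml LIF. Feed daily, split about 1:6 to 1:10 every two or three days, and reserve one serum lot for the whole rotation.

There are two good alternatives:

- If your cells are already adapted to 2i, use N2B27 with LIF, 3 µM CHIR99021 and 1 µM PD0325901 on fibronectin, but add 10% FBS, as the null can slow severely over long periods in serum-free 2i/LIF. Set its splits from counts, and remove serum at least a day before assays so that it doesn't mask the cells' own signals.
- If you need a uniform naive starting population, move just the assay cells into standard 2i/LIF, with 1 µM PD, for two or three passages beforehand, checking that the null keeps pace.

Treat both lines identically, and allow two or three passages after any change of maintenance medium. Test for mycoplasma, freeze six to ten vials each early on, and rethaw monthly so that your last assays resemble your first.

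Expect the null to differentiate poorly, and include a rescue well with 10 to 25 ng/ml FGF4 and 1 µg/ml heparin in each assay.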